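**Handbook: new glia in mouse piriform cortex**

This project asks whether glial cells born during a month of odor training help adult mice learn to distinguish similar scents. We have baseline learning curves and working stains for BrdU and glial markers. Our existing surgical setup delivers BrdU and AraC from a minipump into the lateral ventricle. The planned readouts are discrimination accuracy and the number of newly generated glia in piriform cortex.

1. Load pumps with AraC or vehicle only. In rats, ventricular BrdU and AraC appear to miss lateral regions even over four weeks, and piriform cortex is far lateral. That evidence is qualitative, so mice need a direct check.
2. Give both groups intraperitoneal BrdU daily during infusion, because the circulation carries it to distant progenitors. Starting from the conventional 50–200 mg/kg range, select the lowest dose that yields dependable counts without affecting growth. Treat counts as relative, since injections miss some divisions.
3. Before training any mice, run a pilot and count piriform cortex alongside a periventricular region. The second site shows whether the infusion worked at all.
4. Compute 1 − (mean AraC count ÷ mean vehicle count) at each site. This is the essential check, because cortex can label well while escaping the inhibitor.
5. Continue only if both sites show suppression, since normal learning is otherwise uninformative. If neither does, inspect delivery and dose. If cortex alone is spared, AraC probably misses its progenitors, so validate local infusion or study another region.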